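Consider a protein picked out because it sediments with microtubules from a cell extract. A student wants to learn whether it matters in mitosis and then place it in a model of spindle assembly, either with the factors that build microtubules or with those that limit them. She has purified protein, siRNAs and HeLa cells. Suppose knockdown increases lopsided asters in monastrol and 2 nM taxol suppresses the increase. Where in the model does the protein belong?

Co-sedimentation indicates association with microtubules, and the aster result indicates a part in their mitotic dynamics. Neither places the protein on one side of the model. Although such asters are conventionally taken to mean that a restraint has gone, they also form when HeLa cells lose DRG1, a factor that helps build microtubules. A wrong assignment here would carry into every prediction the model makes.

Placement requires biochemical and cellular evidence that agrees. The amounts below suit DRG1 and are not universal optima.

First, test polymer formation. Combine 5 µM tubulin, of which one-fifth carries a fluorescent label, with 1 mM GTP and 1 µM candidate. Hold at 37 °C for 30 minutes, fix, and examine by microscopy. Filaments indicate promotion provided that buffer and BSA controls have none. An empty field cannot demonstrate inhibition, which must be sought at a tubulin concentration high enough to give filaments in controls.

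Second, test resistance to cold. Allow 12 µM tubulin and 1 mM GTP to polymerise for an hour at 37 °C, omitting taxol, in the presence or absence of 5 µM candidate. After 30 minutes on ice, centrifuge in the cold. A larger polymer pellet with the candidate indicates protection.

Third, test recovery in cells. Place depleted and control cultures on ice for an hour, return them to warmth, and follow the volume of prometaphase spindles. A time-zero measurement is essential, because a culture that retains more microtubules has more seeds for regrowth.

These assays concern bulk assembly and stability. The link between lopsided asters and plus-end speed needs its own local check, because results are not uniform across labs. The student should compare EB3 comets in depleted and control mitotic cells, and include faster growth only if she measures it.

She should enter the candidate now as a participant in spindle dynamics, and move it among the builders or limiters when the independent assays concur.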